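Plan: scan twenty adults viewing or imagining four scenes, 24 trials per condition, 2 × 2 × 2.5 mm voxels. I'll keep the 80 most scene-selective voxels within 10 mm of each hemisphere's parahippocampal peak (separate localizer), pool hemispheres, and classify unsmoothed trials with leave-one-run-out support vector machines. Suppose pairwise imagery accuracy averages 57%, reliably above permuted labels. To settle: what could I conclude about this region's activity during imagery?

I first ask what separates the real analysis from its permuted baseline. Both use the same voxels, noise and cross-validation, and the voxels come from an independent localizer, so selection cannot favor the true labels. Provided labels are shuffled within runs and scene order is balanced, the systematic difference is which scene the person was asked to imagine.

The 80-voxel cutoff is one choice whose cost would not cancel. Dropping informative voxels or admitting noisy ones lowers real accuracy while leaving chance at 50%. But 80 voxels make 800 cubic millimeters per hemisphere, about a fifth of the search sphere, which is a reasonable sample of the scene-selective peak. Another cutoff might shift accuracy by roughly a few points. That would matter for a null result or a close ranking of regions, but it cannot create reliable decoding.

I also consider whether the scenes differ in something besides imagined content, such as their cues or how vividly they come to mind. Brief verbal cues should drive this region only weakly, so I doubt they would dominate. Vividness could change overall response strength, which a classifier can use, so I would not claim a specifically fine-grained code.

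I would conclude that activity in scene-selective parahippocampal cortex carries modest but reliable information about which of these four scenes is being imagined. The 57% describes this particular analysis and is not a ceiling on the region's information. To say that imagery reinstates perceptual patterns, I would also need to train on viewing trials and test successfully on imagery.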